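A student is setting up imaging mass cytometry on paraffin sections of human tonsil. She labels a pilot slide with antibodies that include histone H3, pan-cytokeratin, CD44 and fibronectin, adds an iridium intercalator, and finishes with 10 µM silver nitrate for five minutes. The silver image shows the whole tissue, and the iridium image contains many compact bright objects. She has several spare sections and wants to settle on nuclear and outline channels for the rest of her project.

**How do these images arise, and what might the bright objects be?**

The instrument ablates the section spot by spot and counts the metals released, regardless of how they got there. Iridium bound to DNA marks nuclei. However, silver nitrate added after the intercalator can generate flakes holding both metals, even at this low concentration, so some bright objects may be deposits. Good mass separation cannot help, because both metals really are present. Silver can also go on staining whole cells, which makes a convincing outline poor reassurance.

**How should she assess the pilot slide?**

She should superimpose silver and iridium to search for coincident flakes, then compare iridium with histone H3, which identifies nuclei independently. Next she should compute Pearson correlations between per-cell mean intensities. Iridium ought to follow H3, whereas a positive relationship with silver should send her back to the images. If deposits are present, dropping the silver channel will not remove their iridium.

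**What should she do with the remaining sections?**

She should stain them without silver. After the antibodies come two washes in Tris-buffered saline, ten minutes of intercalator, and one further five-minute wash in the same buffer. A quick dip in doubly distilled water and overnight drying at room temperature complete the preparation.

For the outline, she should choose well-stained markers that jointly cover the tonsil, such as pan-cytokeratin, CD44 and fibronectin. Each is transformed as (intensity − P0.5)/(P99.5 − P0.5), where P denotes that channel's percentile, and clipped to between zero and one. Their average accompanies the nuclear channel into segmentation.

Little is established about why the flakes form or how concentration affects them, and removing chloride is not a proven cure. Should silver prove indispensable, she must first test each stain alone and both together on spares, washing in water before roughly 10 µM silver. Only a flake-free result with an intact nuclear pattern is acceptable.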